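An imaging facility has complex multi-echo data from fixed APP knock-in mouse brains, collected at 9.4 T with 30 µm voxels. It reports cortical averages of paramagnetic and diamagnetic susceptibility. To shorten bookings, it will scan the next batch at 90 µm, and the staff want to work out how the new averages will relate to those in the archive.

Each voxel sums signals from water dephasing in the fields of nearby sources. Scanning to spatial frequency k_max gives a voxel width h = 1/(2k_max). Most plaques are mainly diamagnetic and narrower than 70 µm, so 90 µm voxels dilute them and undersample their fields.

Linear averaging would preserve regional means, and cancellation would diminish both components. DECOMPOSE-QSM is nonlinear, however, and need obey neither expectation. In such cortex, coarsening raises the paramagnetic mean, P, and lowers the diamagnetic magnitude, D, mimicking iron accumulation. The exact mechanism remains unconfirmed.

Since fitting and averaging cannot be interchanged, coarsening must come first:

(P, D) at h = Reconstruct[k-space cropped to ±1/(2h) on each axis].

Use denoised echoes at about 3–15 ms, holding the field of view and physical kernel sizes constant. Reconstruction includes unwrapping, background removal, per-echo inversion and decomposition. At 30, 45, 60 and 90 µm, tabulate P, D, D/(D+P) and net susceptibility in matched cortex free of vessels and artifacts. These shifts apply to this pipeline alone. Compare the new batch with the archive's 90 µm reconstructions.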